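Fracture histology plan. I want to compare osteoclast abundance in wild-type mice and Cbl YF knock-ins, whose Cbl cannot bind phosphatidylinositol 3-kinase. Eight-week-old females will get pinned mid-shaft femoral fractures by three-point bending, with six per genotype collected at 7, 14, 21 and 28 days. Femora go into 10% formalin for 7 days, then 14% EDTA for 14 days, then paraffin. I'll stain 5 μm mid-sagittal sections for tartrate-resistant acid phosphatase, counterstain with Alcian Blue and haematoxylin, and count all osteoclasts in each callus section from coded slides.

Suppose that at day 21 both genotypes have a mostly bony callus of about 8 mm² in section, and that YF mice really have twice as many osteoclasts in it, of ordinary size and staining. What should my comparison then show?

A count per section depends on callus size and composition as well as osteoclast density. Here both calluses are about 8 mm² and mostly bone, so neither genotype offers much more tissue to count. The cells are also of ordinary size, so they are equally likely to be cut by a 5 μm section.

A week in formalin could weaken the phosphatase activity, although EDTA decalcification preserves it well. To distort the ratio, processing would have to hide a larger share of cells in one genotype. Both get identical treatment and their osteoclasts stain normally, so any modest loss should scale both counts alike. Coding the slides keeps my expectations out of the scoring.

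With each mouse as one observation, six per group should resolve a doubling if variation between animals is moderate, say roughly 25–30%. At day 21, I should therefore see about twice as many stained osteoclasts per callus section in YF mice as in wild types, and about the same twofold difference per mm².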